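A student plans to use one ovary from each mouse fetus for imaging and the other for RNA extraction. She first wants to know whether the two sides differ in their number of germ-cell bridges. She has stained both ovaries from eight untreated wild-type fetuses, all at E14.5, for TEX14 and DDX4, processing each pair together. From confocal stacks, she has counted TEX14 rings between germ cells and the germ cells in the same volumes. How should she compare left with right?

Start with how a bridge enters her count. Suppose a volume holds N germ cells and B bridges. A bridge is recorded only after it has acquired TEX14, so if a fraction f has done so, she sees T = fB rings. Rings per cell are therefore T/N = f × (B/N).

Dividing one side by the other gives:

Observed ratio = true abundance ratio × (f on the left / f on the right).

The last factor matters when samples differ in bridge maturity. TEX14 accumulates gradually, so f is about half at E12.5 and about nine-tenths at E14.5. A comparison across those ages needs RacGAP to count bridges, with TEX14 scored separately.

Here, however, every ovary is wild type and at E14.5, and each pair comes from one fetus. Labeling should be nearly complete and alike on both sides, so the factor is effectively one.

She can use her counts as they stand. She should calculate TEX14-positive bridges per germ cell for each ovary, subtract right from left within each fetus, and report the mean paired difference with its confidence interval.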